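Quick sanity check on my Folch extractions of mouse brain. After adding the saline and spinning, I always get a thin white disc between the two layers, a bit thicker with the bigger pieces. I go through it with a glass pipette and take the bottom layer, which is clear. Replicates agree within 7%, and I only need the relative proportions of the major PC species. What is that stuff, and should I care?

That disc is mostly denatured protein with some tissue debris, and it is a normal part of a Folch extraction. The solvents precipitate the protein, which collects at the interface because it dissolves in neither phase. Bigger pieces contain more protein, so they give a thicker disc. In brain it can also include some myelin proteolipid.

For the relative proportions of major PC species, you don't need to care. PC goes almost entirely into the lower phase, and the little that stays trapped in the disc is unlikely to favor one major species enough to matter. The lipids that tend to stick there are strongly acidic ones such as phosphoinositides. A clear lower layer and replicates within 7% give you no reason to change anything.

Just keep the solvent at 20 volumes or more per tissue weight for the bigger pieces, about 1 mL per 50 mg, and the final chloroform/methanol/water ratio near 8:4:3. Push a little air out of the pipette as you pass through the disc to keep the tip clear, and leave the last bit of the bottom layer behind, since that won't affect your proportions. If a flake does come along, spin the reconstituted sample and transfer the supernatant before analysis.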